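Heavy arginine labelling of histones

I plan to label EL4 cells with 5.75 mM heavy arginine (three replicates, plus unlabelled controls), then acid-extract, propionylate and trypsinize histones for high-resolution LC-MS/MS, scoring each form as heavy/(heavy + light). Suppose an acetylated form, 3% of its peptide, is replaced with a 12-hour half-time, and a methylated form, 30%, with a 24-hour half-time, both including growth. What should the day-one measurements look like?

At 24 hours, the acetylated form should be about 75% heavy and the methylated form about 50% heavy, with essentially no heavy signal in the unlabelled controls.

Assuming steady levels of each form and an arginine pool that quickly becomes almost fully heavy, the heavy fraction is 1 − 0.5^(time/half-time). One day is two half-times for the acetylated form, leaving a quarter light, and one for the methylated form, leaving half light. Growth is already included, so it needs no further correction.

Could the tenfold abundance difference create that gap? Each form is scored against its own total, and its heavy and light versions elute together and ionize alike, so abundance cancels. The acetylated form splits into 2.25% heavy and 0.75% light of the total peptide, and the methylated form into 15% of each. Abundance would bias the ratio only near the detection limit or saturation, and a 3% form of an abundant histone peptide is normally well within range. Expect heavy-to-light ratios near 3:1 and 1:1.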